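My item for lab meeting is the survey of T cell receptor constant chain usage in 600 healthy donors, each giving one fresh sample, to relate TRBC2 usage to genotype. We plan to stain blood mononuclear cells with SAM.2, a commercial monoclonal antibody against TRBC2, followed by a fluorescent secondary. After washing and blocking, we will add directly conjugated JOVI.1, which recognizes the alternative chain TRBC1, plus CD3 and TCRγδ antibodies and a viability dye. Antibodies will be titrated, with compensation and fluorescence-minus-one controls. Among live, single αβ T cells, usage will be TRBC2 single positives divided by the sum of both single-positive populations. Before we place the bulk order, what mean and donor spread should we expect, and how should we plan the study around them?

From general knowledge, about 40% of healthy αβ T cells use TRBC1, so I expect TRBC2 near 60%. My rough guess for the donor standard deviation is six to eight points. Before building on that, I need to ask whether the measured spread would really be usage.

The secondary could capture JOVI.1, but washing and blocking address that, and fresh samples with a viability gate make dead-cell artifacts unlikely. SAM.2 and its secondary could also hinder later staining, which remains possible because they go on first.

More troubling is an error that follows genotype. The two chains differ at very few exposed residues, and I recall that TRBC2 has a common coding variant near the distinguishing amino-terminal ones. I do not know whether SAM.2 recognizes both forms. Titration on a reactive donor would not tell me, and neither would fluorescence-minus-one controls.

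Suppose it misses one form. Each T cell generally expresses one β chain, so a heterozygote with true usage of 60% would show about 30% TRBC2 positives, 40% TRBC1 positives and 30% double negatives. Our formula discards the last group and returns 43%. A homozygote would read near zero. We would get three tidy clusters and a powerful association at the very locus we care about, with no change in usage at all. This is only a risk, but 600 donors would make the artifact more convincing.

The explanations are separable, because a real fall in TRBC2 must raise TRBC1, whereas failed recognition leaves cells unstained or dim.

I will therefore propose holding the bulk order for a pilot of about two dozen donors, chosen to cover the common TRBC2 coding genotypes. For each, we will compare the SAM.2-positive fraction of all αβ cells with the JOVI.1-negative fraction in a parallel tube lacking SAM.2 and secondary. If they agree across genotypes, we order. If SAM.2 falls short, we base the survey on JOVI.1. Until then, 60% with a standard deviation near seven points is a provisional figure for the biology, which this assay may not reproduce.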